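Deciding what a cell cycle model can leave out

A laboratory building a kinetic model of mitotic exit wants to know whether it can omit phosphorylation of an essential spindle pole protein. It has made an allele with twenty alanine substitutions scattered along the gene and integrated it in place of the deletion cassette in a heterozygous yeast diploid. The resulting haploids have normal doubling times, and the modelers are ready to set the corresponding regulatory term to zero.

The usual practice is to accept a sequenced plasmid, marker exchange and junction PCR as proof of genotype. These verify only the input and the marker's position. The homologous chromosome still carries wild-type sequence, which can erase substitutions by recombination or repair. The model could thus discard regulation that the strain still possesses.

Before removing the term, sequence the entire gene from haploids of several independent transformants and score all twenty sites. How often sites are lost is unknown, so each strain needs its own check. Mixed peaks suggest an additional wild-type copy. Confirm four viable spores and 2:2 marker segregation, and sequence the parent's integrated allele if marked spores die. Count reverted sites as untested.

When reversion persists, supply the complete allele with its native promoter on a centromeric plasmid. Recover deletion haploids carrying it, verify the sequence, and compare them with wild type on the same vector.

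Then confirm reduced phosphorylation and measure mitotic exit directly. Normal results justify omitting only the confirmed sites, under the conditions tested.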